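Washing cyanobacterial membranes with EDTA is intended to speed NADPH production by removing part of ATP synthase and releasing proton backpressure. It also dislodges the antennae that gather light. Under dim illumination the rate levels off as the dose rises, and the membranes seem to have reached a natural limit.

Sucrose gradients are intended to reveal what travels with ribosomes. A weakly held small RNA can be shed during lysis and spinning, and then seems naturally free beside well-formed ribosome peaks. Each procedure removes something unintended, and the deficit is credited to biology.

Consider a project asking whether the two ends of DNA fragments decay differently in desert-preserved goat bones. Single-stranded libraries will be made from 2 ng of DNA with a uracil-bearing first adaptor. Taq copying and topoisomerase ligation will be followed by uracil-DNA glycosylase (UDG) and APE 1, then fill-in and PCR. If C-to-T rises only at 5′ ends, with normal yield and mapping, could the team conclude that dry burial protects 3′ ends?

This inference also rests on something missing after a treatment capable of removing it. UDG is there to destroy adaptor dimers, but it attacks deaminated cytosines as EDTA takes antennae. Good yield and mapping, like good ribosome peaks, describe only what survived. The Taq copy is no guarantee, because the second adaptor joins the original strand and the copy is completed after digestion. The team would understate 3′ damage and attribute an enzyme's work to the desert.

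Digestion in this protocol can by itself erase the 3′ signal while sparing the 5′ signal, an asymmetry that remains unexplained. The question therefore requires libraries made without either enzyme. Replace the adaptor's uracil with an abasic dSpacer, specifying HPLC purification and 5′ phosphorylation. Fill in at 72°C for five minutes and amplify with a uracil-tolerant polymerase. Include a blank and an input series, as dimers escape more easily at very low input, and compare the two ends only in these undigested libraries.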